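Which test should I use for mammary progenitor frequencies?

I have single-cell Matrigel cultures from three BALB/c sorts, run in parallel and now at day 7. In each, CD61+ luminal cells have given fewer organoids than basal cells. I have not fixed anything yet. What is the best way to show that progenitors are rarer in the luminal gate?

**Best answer:** Most people would set a diameter cutoff and compare the proportions across sorts. However, any such cutoff penalises small clones, and around half of productive luminal wells can go unseen. Replicates just repeat that error.

Before choosing a test, dissociate each well, apparent blanks included, into its own secondary colony assay. Use the whole harvest unless the clone is large. After 6–7 days, calculate frequency as wells producing epithelial colonies over wells assayed. Separately, give each clone's yield as colonies over fraction plated. Your frequency gap may disappear.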